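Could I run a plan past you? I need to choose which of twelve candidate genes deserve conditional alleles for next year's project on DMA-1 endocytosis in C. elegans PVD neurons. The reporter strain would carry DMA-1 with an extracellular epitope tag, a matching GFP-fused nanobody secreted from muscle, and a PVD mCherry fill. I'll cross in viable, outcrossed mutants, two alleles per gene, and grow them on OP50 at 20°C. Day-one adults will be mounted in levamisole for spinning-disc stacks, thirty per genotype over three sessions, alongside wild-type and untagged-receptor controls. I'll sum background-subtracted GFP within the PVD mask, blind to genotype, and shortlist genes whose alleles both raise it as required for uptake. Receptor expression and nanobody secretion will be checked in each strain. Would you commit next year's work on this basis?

Let's follow the nanobody from muscle to neuron and see what we end up counting. It binds DMA-1 at the surface, so slower uptake could leave more GFP there. Altered secretion or receptor expression could do the same, but you check both, and the untagged control covers nonspecific labelling. Levamisole contracts the muscle beneath the dendrites, though brief, matched exposure is unlikely to rewrite a signal built up over hours. The mCherry can collect in lysosomes, which matters little if the mask still captures thin branches.

However, the nanobody does not let go when the receptor enters the cell. It carries GFP into endosomes, which lie inside our mask. We therefore sum surface label and internalised label that has yet to be quenched or destroyed. Could acid remove that second pool for us? It would dim lysosomes, but early and recycling endosomes are only mildly acidic, and GFP resists proteolysis fairly well.

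If that internal pool is substantial, blocking uptake adds surface signal while removing vesicular signal, so the total could stay flat or fall. Meanwhile, a mutant with normal uptake but poor acidification or degradation gets brighter and makes the shortlist. Both alleles would agree, and expression and secretion could look normal.

The bound nanobody might also obstruct DMA-1's ligand contacts. Serious interference should disrupt branching, however, which we would already see against the untagged control.

I would not commit the year on summed GFP. I am fairly confident that it risks selecting the wrong genes, although I cannot tell how large the internal pool is. I would make two changes. First, score diffuse membrane signal relative to vesicular signal, using the soma and thick dendrites where they are best resolved, and shortlist genes whose alleles both shift label towards the surface. Second, pilot that score on a known uptake defect, such as temperature-sensitive dynamin, and a known degradation defect, proceeding only if it tells them apart.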